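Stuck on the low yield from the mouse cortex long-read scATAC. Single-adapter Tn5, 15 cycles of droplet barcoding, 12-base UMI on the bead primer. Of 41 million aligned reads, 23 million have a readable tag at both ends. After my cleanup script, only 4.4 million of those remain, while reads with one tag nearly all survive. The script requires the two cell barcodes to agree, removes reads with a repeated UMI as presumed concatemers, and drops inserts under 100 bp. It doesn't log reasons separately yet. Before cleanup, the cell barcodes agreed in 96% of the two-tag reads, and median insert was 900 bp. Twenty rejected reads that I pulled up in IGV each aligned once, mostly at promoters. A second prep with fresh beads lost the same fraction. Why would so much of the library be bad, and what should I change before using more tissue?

The library is probably fine, and your repeated-UMI rule is most likely discarding good molecules. With single-adapter Tn5 and droplet PCR, expect most two-tag reads to carry the same UMI twice, even after 15 cycles. The likely reason is that the two ends of a strand are complementary, so a strand tagged at one end can fold back, pair its adapters and extend, copying its own barcode and UMI onto the other end. The insert itself isn't duplicated. That would explain why one-tag reads survive, the rejects align once at promoters, and fresh beads changed nothing.

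The other filters fit poorly. Barcode disagreement explains only about 0.9 million of the 18.6 million lost reads, and with a 900 bp median, short inserts can't explain an 81% loss. The remaining possibility is a bug, such as finding the same tag twice, missing a reverse complement or miscalculating insert length when there are two tags.

To tell these apart, run 100,000 two-tag reads with a counter for each rule, recording tag positions and orientations. Fold-back copying gives matching UMIs at opposite ends, reverse complemented, around one insert. Concatemers have internal adapters and usually several alignments. Two hits at the same read position mean double counting, so search each end separately. If the barcode or length rule dominates, compare the script's values with a few reads by hand and fix that calculation.

Then keep reads whether or not their terminal UMIs match, since different UMIs can come from a second primer. Let the two barcode copies correct each other's sequencing errors, and split or reject reads only for internal adapters, irreconcilable barcodes or chimeric alignments. I'd also lower the insert cutoff to about 50 bp, since short nucleosome-free fragments are useful signal. Deduplicate by cell barcode and both endpoints within 5 to 10 bp, ignoring strand and UMI, because 15 barcoding cycles can give one fragment several UMIs.

Don't use more tissue yet. Reprocessing both preps could recover up to about 17 million reads from this run alone, though the gain in unique fragments will be smaller. Check that rescued reads have TSS enrichment similar to the one-tag reads. Revisit nuclei quality and tagmentation only if unique fragments stay low with high duplication.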